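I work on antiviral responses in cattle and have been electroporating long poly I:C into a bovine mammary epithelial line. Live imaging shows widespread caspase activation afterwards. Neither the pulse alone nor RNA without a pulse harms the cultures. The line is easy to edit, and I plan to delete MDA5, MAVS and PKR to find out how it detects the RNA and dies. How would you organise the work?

Add TRIF and PKR/TRIF deletions, and test endosomal signalling while PKR is active. Delivering RNA to the cytosol does not confine sensing there. In HeLa cells, the endosomal signal is nearly harmless until PKR blocks translation and depletes cFLIP, the brake on caspase 8. Your unpulsed control could therefore hide a major contributor.

Image single cells of every genotype over the 3 to 24 hours after pulsing. Separately, pretreat for six hours with 20 µM chloroquine or 20 mM ammonium chloride. Protection with G3BP1 and TIAR granules preserved implicates endosomes.

Next, express gyrase B–PKR in PKR-deleted cells. Measure fractional survival with 10 nM coumermycin (A), with 5 µg/ml poly I:C in the medium (B), and with both (C). Synergy is suggested when C < A × B, and deleting TRIF should abolish it. Check whether cFLIP falls and whether overexpressing it improves survival.

The evidence for this mechanism comes from HeLa, and your cells may have different TLR3 and cFLIP levels. Treat these doses as starting points, and confirm the receptor by knocking out TLR3.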